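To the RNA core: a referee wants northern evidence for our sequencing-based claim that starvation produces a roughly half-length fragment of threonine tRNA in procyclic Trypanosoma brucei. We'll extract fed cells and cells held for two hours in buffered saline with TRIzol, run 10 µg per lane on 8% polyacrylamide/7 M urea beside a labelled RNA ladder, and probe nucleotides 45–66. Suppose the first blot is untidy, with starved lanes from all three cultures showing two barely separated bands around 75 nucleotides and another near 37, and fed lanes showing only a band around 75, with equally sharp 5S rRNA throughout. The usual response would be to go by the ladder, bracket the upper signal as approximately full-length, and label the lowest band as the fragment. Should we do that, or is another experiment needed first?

The main danger is that the band near 37 nucleotides reflects damage during extraction, since starved cells could be more fragile. However, TRIzol inactivates nucleases rapidly, 5S rRNA is equally sharp throughout, and the same discrete product appears in three starved cultures and no fed ones. General degradation fits that pattern poorly.

The doublet might instead suggest a folding artefact that makes the ladder unreliable. Yet fed RNA gives a single band of the expected size on the same denaturing gel, and residual structure is an implausible way to make an intact tRNA run at half its length. Two barely separated bands could reflect loss of a few terminal nucleotides, such as the CCA end, or a difference in modification or charging. The blot cannot distinguish these, but none would account for a species near 37 nucleotides, and both bands would still be approximately full-length. Identifying them would matter for a claim about tRNA integrity or the fragment's immediate precursor, which is more than the referee has asked for.

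The probe also needs to be looking at the right molecule. Positions 45 to 66 lie wholly within the 3′ half, and cleavage in the anticodon loop would leave a piece of about the observed size carrying that whole target. Cross-hybridisation through the conserved T arm is conceivable, but the sequencing independently assigns a fragment to threonine tRNA, and the northern confirms the predicted size and starvation dependence without the biases of library preparation.

The usual response is therefore sound, with high confidence, and no further experiment is needed first. Go by the ladder, bracket both upper bands as approximately full-length tRNA, and label the lowest band as the starvation-induced 3′ fragment of about 37 nucleotides.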